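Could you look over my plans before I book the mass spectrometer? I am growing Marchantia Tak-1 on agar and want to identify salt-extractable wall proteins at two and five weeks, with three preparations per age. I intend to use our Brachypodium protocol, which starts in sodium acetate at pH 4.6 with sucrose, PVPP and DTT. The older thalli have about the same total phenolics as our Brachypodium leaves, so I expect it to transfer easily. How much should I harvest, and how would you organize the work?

Make one change before you harvest anything: put 10 mM tris(2-carboxyethyl)phosphine (TCEP) in the grinding buffer. With DTT as the only reductant, your older samples are likely to go dark brown as oxidized phenolics attach to the proteins, and a gel filtration column will not rescue them. Your phenolics reading cannot predict this, probably because what matters is their retention in the walls and the plant's plentiful oxidases. TCEP keeps working at a pH where very little DTT is reactive.

Here is the order I would follow.

1. Grow about 4 g of young tissue and 35–40 g of older tissue per preparation. Older thalli yield roughly a quarter as much protein per gram, so rehearse with them and adjust the harvest.
2. Chill 5 mM sodium acetate with 0.4 M sucrose and PVPP, starting at 1%.
3. At the last moment, add 10 mM TCEP, 20 mM DTT and protease inhibitors. Bring the pH back to 4.6, as this buffer cannot absorb the acid from TCEP hydrochloride. Use this recipe for both ages.
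4. Blend washed tips in plenty of buffer for 30 seconds at 4°C, and spin for 15 minutes at 30,000 g. Repeat in acetate with 0.6 M and then 1 M sucrose.
5. Rinse the walls thoroughly with acetate on 25 µm mesh, grind them in liquid nitrogen and freeze-dry them.
6. Extract twice with 0.2 M calcium chloride and twice with 2 M lithium chloride, both in acetate. Combine and desalt the extracts.
7. Confirm that replicates give matching, distinct SDS-PAGE bands before you book.

A little brown is normal because the phenolics are still there. Expect around 30–45% of your identifications to be predicted wall proteins, with covalently anchored ones missed. I can't promise more identifications, since the case for TCEP rests on paler extracts that are usable for proteomics. Splitting your rehearsal batch would let you check its effect yourself.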